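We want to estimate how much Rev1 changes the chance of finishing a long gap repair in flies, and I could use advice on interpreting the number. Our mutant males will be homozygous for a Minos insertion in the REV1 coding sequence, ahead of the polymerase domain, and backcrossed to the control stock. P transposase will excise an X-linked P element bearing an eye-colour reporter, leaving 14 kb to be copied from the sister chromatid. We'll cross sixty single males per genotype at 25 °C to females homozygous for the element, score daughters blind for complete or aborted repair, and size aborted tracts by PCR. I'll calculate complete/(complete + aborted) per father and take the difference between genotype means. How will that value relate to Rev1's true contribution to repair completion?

Your ratio counts only recognizable repair events, so differences in excision frequency or family size largely drop out. Repair in a premeiotic germ cell can give many daughters with the same outcome, but treating each father as one observation handles that clustering. Backcrossing limits background effects, and the maternal X generally allows daughters to survive even if faulty repair has deleted flanking DNA.

The difference would understate Rev1's role if the insertion left useful protein behind, since Rev1 also recruits other translesion polymerases. However, that recruitment depends on its C terminus, and a coding insertion ahead of the polymerase domain should remove both functions. It is reasonable to treat the allele as a null.

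Your value should therefore be a fair estimate, in sign and size, of Rev1's net effect on the chance that a scorable repair is completed. Report it with a confidence interval across fathers. Lower completion in mutants means that Rev1 promotes finishing, and higher completion means that it restrains it, with the PCR showing where aborted synthesis stopped.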